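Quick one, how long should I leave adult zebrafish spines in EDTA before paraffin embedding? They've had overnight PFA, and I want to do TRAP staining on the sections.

Give them about seven days in 10% EDTA, pH 7.2 to 7.4, at 4°C with gentle rocking. Cleanly dissected spines are often ready in four or five days, while trunk pieces with muscle attached or large, old fish may need ten to fourteen.

1. Wash out the PFA with three 15 minute changes of PBS. Overnight fixation is usually fine for TRAP, but longer fixation costs enzyme activity.
2. Trim away excess muscle and cut the spine into 5 to 10 mm lengths. Use at least 20 volumes of EDTA and change it every one to two days. Avoid acid decalcifiers, which can destroy TRAP activity.
3. Test a spare piece from day four. A fine needle should pass through a centrum without grittiness, and an X-ray or quick micro-CT will settle any doubt. If it resists, allow another two days, then use the same duration for all groups.
4. Wash thoroughly in PBS for a few hours, dehydrate and embed. Keep the wax below 60°C and total infiltration to about two or three hours, since the enzyme is heat sensitive.
5. Cut 5 to 7 µm sections onto charged slides and dry them overnight at 37°C instead of baking. If the block is gritty, soak its face in EDTA for an hour or so and try again.
6. Stain at 37°C in fresh TRAP solution at about pH 5, checking from 30 minutes up to two hours. Use an aqueous mountant, because alcohol and xylene can dissolve the colored product.

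Process a positive control alongside, such as a regenerating fin or a known positive jaw. Healthy adult spines can have few osteoclasts, mostly around the neural and hemal arches, so sparse staining may be real. If the control is weak too, remake the staining solution first, then try four to six hours of fixation and cryosections.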